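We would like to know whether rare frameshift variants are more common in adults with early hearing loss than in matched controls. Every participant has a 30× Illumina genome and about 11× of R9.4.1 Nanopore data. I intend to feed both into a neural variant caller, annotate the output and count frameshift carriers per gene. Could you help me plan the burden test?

Build your carrier counts from Illumina-only indels. Shallow Nanopore reads contribute conflicting alleles in homopolymers and tandem repeats, and adding them to good short reads can roughly triple calling error, even with suitable training. Indels suffer most, so false and missed frameshifts would dilute your association. Reserve joint calling for Illumina depths below about 15×.

Not every lab sees this penalty. Before testing genes, call a truth genome excluded from training both ways at your depths, and keep Illumina alone unless joint calling gives higher indel F1. Then process cases and controls identically.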